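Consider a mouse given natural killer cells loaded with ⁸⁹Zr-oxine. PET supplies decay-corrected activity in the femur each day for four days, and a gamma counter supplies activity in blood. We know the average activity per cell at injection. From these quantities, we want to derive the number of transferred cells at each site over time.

Write measured activity as A = qN + F, where q is activity per cell, N is cell number, and F is released metal. Dividing by q overestimates N by F/q. Cell death continually feeds F, and bone traps it. Controls demonstrate F without shrinking it, so we must intercept the metal before deposition and keep doing so. Hence inject deferoxamine, 50 mg/kg intramuscularly, 30 minutes beforehand and thrice daily throughout imaging. (For ⁶⁸Ga, deferiprone works better.) Excretion makes F much smaller, so A/q approaches N. This assumes chelation leaves q unchanged, which limited evidence supports. Verify it by comparing live-cell retention in chelator and buffer.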